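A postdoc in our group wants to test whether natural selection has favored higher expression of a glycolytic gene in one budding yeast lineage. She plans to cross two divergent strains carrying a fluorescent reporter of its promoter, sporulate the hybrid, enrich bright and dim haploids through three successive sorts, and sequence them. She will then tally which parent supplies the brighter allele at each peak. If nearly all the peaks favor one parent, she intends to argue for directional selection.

Her tally treats every peak as one locus, which is unsafe. A peak's direction is the net effect of a block of linked alleles. In budding yeast reporter mapping, three meioses reveal considerably more loci than one. Her two additional sorts will strengthen signals and may add weak loci, but will leave most locations and directions unchanged and will not make up the deficit.

The added loci might be opposing neighbors that previously canceled, or might mostly come from broad peaks splitting. Either would alter the counts entering her test.

She should intermate the unselected spores and sporulate again, twice, before sorting. As results differ between labs, she should also keep first-meiosis progeny, sort and sequence them the same way, and use a fluorescence-blind sort to match false discovery rates. The expected outcome is clearly more peaks from the longer cross, and only that would justify the extra cycles in her later work. For this project, she should add the two cycles now and postpone the selection test until she has both maps.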